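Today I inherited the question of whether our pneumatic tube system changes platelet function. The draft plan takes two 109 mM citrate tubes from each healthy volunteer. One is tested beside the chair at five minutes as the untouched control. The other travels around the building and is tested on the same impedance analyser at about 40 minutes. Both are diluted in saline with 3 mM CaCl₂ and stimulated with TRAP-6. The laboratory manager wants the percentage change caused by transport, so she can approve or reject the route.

The control is what worries me. With calcium in the diluent, blood only five minutes old gives something like 70% of the TRAP response it will give once rested. A journey that did nothing could therefore look like a rise of about 40%, and real damage could be hidden. I would have expected calcium to help any citrated sample, but that early, plain saline is already at its full response and seems to give more.

Matching the age of the tubes matters most, so this is my revised plan.

1. I will leave the control on the bench and test both tubes together at 40 minutes, logging the actual times.
2. At that age I will keep 154 mM NaCl with 3 mM CaCl₂, which suits blood between 30 and 120 minutes old.
3. For each run, I will put 300 µL of blood into 300 µL of warm diluent and wait three minutes at 37 °C. Then I will add 20 µL of 1 mM TRAP-6 and collect the area under the curve for six minutes.
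4. I will calculate 100 × (transported − bench)/bench for each volunteer and report the mean with its confidence interval.
5. If the manager insists on a chairside reading, I will run it in 154 mM NaCl without calcium, with saline runs of both tubes at 40 minutes for comparison. I will not subtract results obtained in different diluents. Even saline responses drift, losing about a tenth by an hour, so the age-matched pair remains my transport estimate.
6. Because the timing effect is not well documented or explained, I will first split several volunteers' bench samples between the diluents at five, 30 and 40 minutes, and calculate the mean paired difference and its confidence interval at each time.

My report will say that the answer covers TRAP in healthy donors. Approving the route for patients on antiplatelet treatment would need its own check.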